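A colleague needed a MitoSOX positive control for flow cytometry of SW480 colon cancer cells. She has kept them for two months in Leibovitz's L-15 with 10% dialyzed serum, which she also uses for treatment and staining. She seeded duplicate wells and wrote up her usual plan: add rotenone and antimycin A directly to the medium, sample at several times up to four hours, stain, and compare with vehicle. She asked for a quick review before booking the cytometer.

Her plan can go ahead as written. This kind of control can disappoint when glycolytic cancer cells spend several hours with the inhibitors while glucose is available. MitoSOX may then barely rise even at high doses, probably because glucose sustains ATP and antioxidant defenses. Such cultures may need the inhibitors delivered in glucose-free medium.

Her cells, however, are in L-15, which contains galactose in place of glucose, and dialysis has removed nearly all the glucose from her serum. There is nothing to withdraw, so a medium exchange would only add handling.

She should add the inhibitors directly, give the matching wells the same amount of solvent, and stain with 5 µM MitoSOX for 30 minutes. She should then wash and acquire promptly with a compatible viability dye. Her early samples matter because cells growing on galactose rely heavily on respiration and can die quickly when it is blocked. Responses to these inhibitors vary between labs, so she should confirm the shift and keep the shortest exposure that clearly raises the live-cell median.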